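How much I find somewhere depends on both how fast it arrives and how long it remains. Today's reading illustrated that nicely. After cells take in the receptor IL-10RB, images rarely catch it with the autophagy marker LC3, probably because the encounters are fleeting. Bafilomycin, which slows trafficking and breakdown, makes the overlap plain. So a treatment can strengthen a signal by holding up a queue.

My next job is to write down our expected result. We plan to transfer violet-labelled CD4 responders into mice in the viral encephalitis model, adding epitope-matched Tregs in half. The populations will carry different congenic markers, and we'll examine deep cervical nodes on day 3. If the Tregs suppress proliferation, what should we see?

This is another still picture of a place that things pass through, so longer stays could outweigh reduced supply. The responders are my receptor and the node is my LC3 compartment. The awkward difference is that the counterpart of bafilomycin may be the Tregs themselves, present in only one group. I couldn't deduce that, but cell distributions in this model suggest it. I should therefore be ready for more responders and greater dye dilution with Tregs, which would look like enhancement.

Because these Tregs appear to retain divided cells as well as restrain them, day 3 alone can't establish suppression. I'll add days 4 and 5, with three to five mice per group each, and collect absolute counts and dye profiles from node, spleen and brain. I expect less dilution on the later days and consistently fewer responders in spleen and brain, even when the node holds more.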